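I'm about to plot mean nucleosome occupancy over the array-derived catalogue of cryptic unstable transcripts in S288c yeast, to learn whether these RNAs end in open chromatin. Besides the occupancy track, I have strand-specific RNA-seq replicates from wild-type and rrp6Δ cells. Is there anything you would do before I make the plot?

These transcripts are defined by accumulating when Rrp6 is lost, so membership can be retested. Roughly one entry in five is not recovered by RNA-seq, and that group accounts for most of the catalogue's slight 3′ depletion. Presumably, many are misclassified. Divide normalised mutant coverage by wild-type coverage, adding one to each, and call segments elevated around twofold or higher. Mark entries as confirmed when a same-strand call overlaps a quarter or more of either length. Average each group separately. Answer your question from the confirmed curve, and regard depletion concentrated elsewhere as doubtful.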